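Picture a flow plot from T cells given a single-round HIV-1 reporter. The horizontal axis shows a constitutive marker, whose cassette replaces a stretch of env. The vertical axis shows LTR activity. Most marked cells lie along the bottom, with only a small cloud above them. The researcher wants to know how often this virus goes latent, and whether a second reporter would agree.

Calling all those cells latent could credit the virus with silence that we engineered. That stretch of env lies between the coding exons of tat and rev, and a promoter cassette there can choke off both proteins. So put the cassette behind the second exons, and let Nef go.

Remember, too, that adding more virus drives the latent share down. Use several doses, and compare reporters where equal proportions of cells are infected.

Not every lab finds this placement problem, so measure your own reporter's tat/rev RNA beside its unmodified parent's.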